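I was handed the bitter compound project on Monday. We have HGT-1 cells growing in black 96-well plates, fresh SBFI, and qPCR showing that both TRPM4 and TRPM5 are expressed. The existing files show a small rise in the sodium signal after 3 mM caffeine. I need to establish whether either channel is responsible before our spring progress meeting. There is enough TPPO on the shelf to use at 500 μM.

Most people would add TPPO and expect a drop. But that dose alone raises this signal about as much as caffeine, and together they roughly double it, hiding TRPM5's large contribution. Nicotine lowers baseline sodium and 9-phenanthrol overlaps SBFI, so neither rescues me.

I will silence each channel separately, verify by qPCR, and include mock and non-targeting controls. Each group's response will be its 30-minute ratio with caffeine divided by its vehicle ratio, minus one. If 1 − response(knockdown)/response(control) is reproducibly positive, that supports the channel's involvement.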